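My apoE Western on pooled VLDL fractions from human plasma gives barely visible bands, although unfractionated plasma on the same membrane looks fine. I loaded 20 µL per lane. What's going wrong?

Most likely you're loading too little apoE. If these are size exclusion fractions, the pooled VLDL is typically diluted 10 to 30 times relative to plasma, and it carries only part of the plasma apoE. In a fasting donor with low triglycerides, much of the rest is on HDL. Your plasma lane shows that the antibody and transfer work.

I'd precipitate 200 to 500 µL of the pool with methanol and chloroform, which also removes lipid that can distort the lane. For each 200 µL, add 800 µL methanol, 200 µL chloroform and 600 µL water, vortexing after each. Spin at 14,000 g for 2 minutes and discard the upper phase, leaving the interface. Add 800 µL methanol, spin for 5 minutes and briefly air dry the pellet, which may be invisible. Dissolve it in 20 µL reducing sample buffer at 95 °C for 5 minutes.

The next possibility is that VLDL was lost during handling. It aggregates after freezing, sticks to filters and floats during a clarifying spin, so use fresh plasma if possible, remix any creamy layer and collect into low-binding tubes. If you isolated it by ultracentrifugation, some apoE may also have been stripped into the bottom fraction. In that case, minimise repeat spins, and remove any KBr because potassium precipitates SDS.

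To tell these apart, run the equivalent of 20, 100 and 400 µL of pool beside 0.5 µL plasma and your other fractions. A band at 34 kDa that strengthens with load points to dilution. If it stays weak, measure triglyceride or apoB in the pool. Poor recovery means lost VLDL or the wrong tubes, while good recovery suggests that the apoE is in other fractions.

If the donor simply has little VLDL, start with more plasma or use an apoE ELISA. When comparing donors, load equal plasma equivalents to see the amount in VLDL, or equal apoB to see the amount per particle.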